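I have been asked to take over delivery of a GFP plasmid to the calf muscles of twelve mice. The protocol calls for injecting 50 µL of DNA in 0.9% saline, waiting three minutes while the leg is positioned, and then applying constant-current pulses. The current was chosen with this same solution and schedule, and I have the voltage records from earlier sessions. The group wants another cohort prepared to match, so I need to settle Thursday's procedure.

Does the wait cost me any field? It would if I were relying on a nonionic carrier such as sucrose to lower conductance. Since V = I/G, that strengthens the field at constant current, but living muscle erases the advantage within about five minutes, so the pulses must follow at once.

This DNA is in saline, however, so there is no conductance drop to lose, and the current was chosen for these conditions. I will keep the three minutes for every mouse, use the established current and log voltage as usual.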